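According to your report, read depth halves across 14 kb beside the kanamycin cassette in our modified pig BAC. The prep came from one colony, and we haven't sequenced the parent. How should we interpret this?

The most likely interpretation is a mixed prep, with roughly half the BAC molecules missing those 14 kb. A uniform deletion would give essentially zero coverage. One colony can still yield a mixture, either because it started with two BAC forms or because a deletion arose during growth.

Look first for reads joining the two edges of the dip, which would confirm a deletion. Then use PCR across that junction and within the interval, on both the parent and the modified clone, to separate these possibilities:

- The deletion arose during or after recombineering if only the modified clone has the junction. Restreak, screen 8 to 12 colonies, and move an intact BAC into DH10B.
- The parent was already mixed if it also has the junction. Colony-purify it before any rebuilding.
- The dip may be a mapping artifact if there are no junction reads and mapping quality is low. Check whether the reference contains a second copy that splits the reads, and resolve it with long reads.

Hold off using this prep, and confirm a purified clone by digest or sequencing alongside the parent. Include small colonies, because deleted clones often grow faster. If intact isolates keep losing DNA beside the cassette, suspect transcription from its promoter into the insert, and reverse it, add a terminator or excise it.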